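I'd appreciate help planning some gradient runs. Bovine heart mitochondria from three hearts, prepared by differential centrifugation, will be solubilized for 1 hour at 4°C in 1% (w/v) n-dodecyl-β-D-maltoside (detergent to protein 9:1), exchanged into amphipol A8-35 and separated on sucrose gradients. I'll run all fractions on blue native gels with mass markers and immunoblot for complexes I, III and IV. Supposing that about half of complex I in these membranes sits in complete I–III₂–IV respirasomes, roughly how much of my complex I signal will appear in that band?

For half of your complex I signal to appear in the respirasome band, the assemblies have to survive extraction, so the detergent is the step I would look at hardest. Contacts between complexes I, III₂ and IV depend partly on lipids, including cardiolipin. Digitonin tends to preserve them, whereas dodecyl maltoside strips lipid and is routinely used to obtain the individual complexes. Complex IV is lost particularly readily, and the I–III₂ contact also gives way as detergent increases.

Could the loss be small enough to ignore? Some bovine supercomplexes survive at low maltoside ratios, around 1 g per gram of protein or less. Although 1% sounds ordinary, your 9:1 ratio is several times what solubilization needs, and an hour in the cold gives ample opportunity for dissociation. I would expect most respirasomes to come apart.

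Amphipol exchange is unlikely to rescue them. A8-35 stabilizes whatever is present when it is added, but it does not restore the lost lipids or reassemble separated complexes. Any further dissociation on the gradient or gel would probably be minor beside the extraction loss.

I would therefore expect a faint or undetectable I–III₂–IV band, holding roughly 0–5% of your complex I signal rather than 50%. Most should run as free complex I near 1 MDa, perhaps with some I–III₂ near 1.5 MDa, while complexes III₂ and IV run mainly on their own near 500 and 200 kDa. All three hearts could agree on this and still misrepresent the membranes. To retain respirasomes, extract with digitonin, titrating around 4–8 g per gram of protein, before amphipol exchange. Run an aliquot of each extract directly on a blue native gel to check for later losses, and confirm that the band near 1.7 MDa contains all three complexes.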